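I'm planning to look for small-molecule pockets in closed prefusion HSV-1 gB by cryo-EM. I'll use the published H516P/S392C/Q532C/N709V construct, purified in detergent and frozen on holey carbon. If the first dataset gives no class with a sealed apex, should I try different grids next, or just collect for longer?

Best answer: You're borrowing changes designed to block one state and assuming that they spare the rest. Where states share components, a block seldom stays so selective. An inhibitor of the kinase S6K1 similarly does more than stop catalysis: it raises the kinase's own phosphorylation, possibly depleting a form with a separate job.

Your proline opposes the straight central helix of postfusion gB, and probably that of closed gB as well. This construct is open and primed, so you would be mapping an intermediate's pockets however long you collected.

Switch to full-length mature wild type, extracted in DDM/CHS at pH 8. About four particles in five should be closed. For uniform closure, add only S392C/A527C. Don't carry over H516P or Q532C, and confirm straight helices by subclassification before searching for pockets.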